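Whenever a signal has two requirements, its absence cannot tell you which one failed.

Immunologists often select T cell receptors by whether the cells multiply on meeting a tumour. Some cells kill the tumour without measurably dividing, possibly because it supplies too little of the extra stimulation that division needs. Useful receptors get discarded.

Microscopists judge how thickly motor proteins coat a microtubule from a diffraction signal, which needs regular spacing as well as binding. A full coat of wobbling motors looks sparse. In both fields, failure of the second requirement is blamed on the first.

Consider a typical booking at our facility.

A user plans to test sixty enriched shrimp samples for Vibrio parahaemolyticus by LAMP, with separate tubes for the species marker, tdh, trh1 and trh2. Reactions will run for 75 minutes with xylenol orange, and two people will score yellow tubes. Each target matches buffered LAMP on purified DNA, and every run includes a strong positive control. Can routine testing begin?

Yellow also has two requirements, so tubes meeting only one will be called negative. Amplification is the counterpart of killing or binding. The additional demand, like division or regular spacing, is a pH drop from about 8.5 to below 6.7. Weak reactions may never get there, and shrimp carrying a virulence gene would be reported free of it.

We ask for validation first, because product without colour can affect just one primer set in food extract, however well it performs on pure DNA. Spike replicate portions of target-free shrimp with tenfold dilutions from 1 to 10,000 CFU, and process them normally. Compare colour, a gel of those reactions, and qPCR for each target, opening tubes away from the setup area. A ladder without yellow identifies a readout failure. Whenever the species marker is positive, send colour negatives for weak or unvalidated targets to qPCR.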